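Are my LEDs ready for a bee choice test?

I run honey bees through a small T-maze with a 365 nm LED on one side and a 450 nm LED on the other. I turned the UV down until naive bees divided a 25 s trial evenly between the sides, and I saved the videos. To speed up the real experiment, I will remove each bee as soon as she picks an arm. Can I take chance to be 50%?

Probably not. Time reflects both entering and staying. Bees tend to linger in UV, so you have probably dimmed it until it loses the first choice, perhaps by two to one. Score first entries in your videos, and plot arm occupancy each second, since crossing curves expose cancelling biases. Then try several intensity ratios, fit the fraction entering UV first against log ratio, and use the ratio giving 0.5. That remedy is untested, so confirm with fresh bees that the confidence interval fits within a margin chosen beforehand.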